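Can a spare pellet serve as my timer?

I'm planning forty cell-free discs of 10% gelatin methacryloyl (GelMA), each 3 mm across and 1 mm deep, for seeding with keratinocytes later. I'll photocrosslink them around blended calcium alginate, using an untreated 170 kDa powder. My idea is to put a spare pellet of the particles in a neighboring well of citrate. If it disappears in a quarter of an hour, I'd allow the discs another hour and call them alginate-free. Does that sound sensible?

Best answer: You could end up calling discs alginate-free while they still contain it. Unenclosed gels of that alginate dissolve within 20 minutes, but GelMA discs of your size retain some even after two days in citrate. Experience varies among labs, so let your own discs be the timer.

Make a few with fluorescein-labeled alginate and a few with none. Photograph their centers to confirm an obvious starting difference, run your wash, and photograph them again with the same exposure. If the difference has gone, your powder is fine.

If it hasn't, stir the powder at 20 mg/mL in water, covered, at 80 °C for three days. Dialyze against water using 3.5 kDa tubing, freeze-dry, and label a portion. Alginate shortened to around 16 kDa clears such discs in 48 hours, as judged by fluorescence. Test both versions for that long at 37 °C in 55 mM sodium citrate in phosphate-buffered saline.

If neither clears, recheck with thinner discs or more time, and abandon this template if the residue stays unacceptable. If only the heated version clears, make all forty with it.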